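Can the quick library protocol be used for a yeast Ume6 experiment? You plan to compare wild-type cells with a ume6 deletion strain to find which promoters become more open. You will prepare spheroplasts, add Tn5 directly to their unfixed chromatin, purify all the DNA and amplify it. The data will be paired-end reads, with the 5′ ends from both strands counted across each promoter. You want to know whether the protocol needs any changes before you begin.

No change is needed. Tn5 is a poor choice when crosslinked, sonicated yeast chromatin is immunoprecipitated and strand-specific read ends must locate a bound factor. There, on-bead tagmentation puts many 5′ ends on the wrong side of the site, as is known mainly for Ume6, and adapter ligation gives better end resolution.

Your Tn5 goes directly into unfixed chromatin, with no immunoprecipitation. This is ATAC-seq, in which the insertions themselves report accessibility. There is no captured crosslink for the two strands to flank, so no read can be on the wrong side of one. Forward and reverse ends will intermingle across an open promoter, which is normal.

Prepare biological replicates with matched cell numbers, enzyme amounts and reaction times. Amplify and sequence them, align the reads, and remove duplicates and mitochondrial reads. Call accessible regions with both strands combined, count insertions in each promoter, then normalize and compare the strains with your usual differential analysis. Keep the Tn5 protocol and run it as planned.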